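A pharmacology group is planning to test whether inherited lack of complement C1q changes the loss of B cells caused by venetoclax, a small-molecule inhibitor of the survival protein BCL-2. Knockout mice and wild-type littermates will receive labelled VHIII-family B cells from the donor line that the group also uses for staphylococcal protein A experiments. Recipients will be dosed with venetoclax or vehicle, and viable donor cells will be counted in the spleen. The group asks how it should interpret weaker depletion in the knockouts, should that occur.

The choice of design turns on whether the depleting agent interacts with the recipient's antibodies. Protein A does, since it binds circulating IgG and needs it to remove VHIII-family B cells. Its effect is weak in C1q-deficient mice, but human polyclonal IgG approximately doubles that effect and brings it level with wild type. A weak response to protein A therefore calls for comparing IgG amounts and subclasses, and for giving both genotypes the same IgG if these differ.

Here the agent is venetoclax, which enters cells and triggers apoptosis by inhibiting BCL-2. Host antibody takes no part in that action, and the receptor family of the donor cells does not change this. The conventional comparison is appropriate, and it proceeds as follows.

1. Randomise mice of each genotype to drug or vehicle, balancing age and sex across the four groups.
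2. Prepare a single pool of labelled B cells, and transfer an equal number into every recipient.
3. Give drug or vehicle on the same approved schedule in both genotypes.
4. Collect spleens at one prespecified time. With the operator blind to group, obtain absolute counts of viable labelled cells. Percentages can mislead because the drug also removes host lymphocytes.
5. For each treated mouse, calculate depletion as 1 − (cells recovered / mean cells recovered from vehicle mice of the same genotype). This allows for any difference in how well donor cells settle in the two hosts.
6. Estimate the difference in depletion between genotypes, with a confidence interval that includes the uncertainty in both vehicle means. Resampling mice within all four groups is one way to obtain it.

The group should carry out the experiment as designed. If depletion is clearly lower in the knockouts, it should report that C1q-deficient hosts show less venetoclax-induced B cell loss.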